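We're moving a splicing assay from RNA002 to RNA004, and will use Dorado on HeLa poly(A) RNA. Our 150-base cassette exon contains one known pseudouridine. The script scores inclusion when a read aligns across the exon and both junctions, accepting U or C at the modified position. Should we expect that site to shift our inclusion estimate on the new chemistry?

You are reusing a script at a position known for a reading error, and such errors can fade as sequencers improve. That distorts a result whenever the error itself is being counted as evidence. Pseudouridine can almost stop appearing as C on RNA004, so a mismatch requirement can reject real sites. Reports are mixed, and anyone measuring the modification should check with standards and use background-corrected Dorado occupancy.

Your count, though, accepts both letters. A molecule that would once have given C may now give U, but it still spans the exon and both junctions, and lands in the same bin.

Expect no appreciable shift from this site. Keep the script, and calculate inclusion as usual, dividing included reads by included plus skipped reads.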